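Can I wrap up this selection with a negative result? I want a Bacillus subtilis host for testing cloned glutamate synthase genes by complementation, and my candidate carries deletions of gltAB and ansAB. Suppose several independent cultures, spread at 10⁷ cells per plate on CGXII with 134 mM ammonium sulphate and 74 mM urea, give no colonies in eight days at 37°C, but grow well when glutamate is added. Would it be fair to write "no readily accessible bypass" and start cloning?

Yes, that wording is fair.

The negative to distrust is one from a plain gltAB mutant on ordinary minimal agar. With just 25 mM ammonium sulphate, 10⁷ of those cells produce no suppressors, although they produce them readily once ammonium is raised and urea included. Those suppressors live by making more aspartase, typically after losing the repressor AnsR, and sometimes by amplifying ansB.

Your host lacks ansAB, so the aspartase gene itself is gone. There is nothing for loss of the repressor to switch on at that locus and nothing to amplify, and further ammonium cannot drive a reaction through an absent enzyme. You would also be selecting on the very medium that brings out suppressors in the single gltAB deletion, so you have no reason to reformulate it.

Put the genotype, agar composition, number of cells and incubation time beside your statement. "Readily accessible" already leaves room for events too rare for a selection of that size. Then go ahead with the cloning, using the empty vector as your routine negative control.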